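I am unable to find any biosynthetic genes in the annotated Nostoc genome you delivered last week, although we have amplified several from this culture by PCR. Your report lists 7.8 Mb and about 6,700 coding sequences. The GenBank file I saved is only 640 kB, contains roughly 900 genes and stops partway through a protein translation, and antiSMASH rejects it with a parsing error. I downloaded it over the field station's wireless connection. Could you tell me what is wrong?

Your download was almost certainly cut short. A GenBank file for this genome should be roughly 15 to 20 MB, and stopping partway through a translation explains both the parsing error and the missing genes.

Please download it again, preferably over a wired or more stable connection. Check that the last line is // and that there are about 6,700 CDS entries, then resubmit it to antiSMASH. If wireless is your only option, wget -c with the download link can usually resume after interruptions, or I can send a compressed copy in smaller parts.

Should any of your genes still seem absent, search the assembly by BLAST with your amplicon or primer sequences, since biosynthetic genes often carry generic labels such as "hypothetical protein".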